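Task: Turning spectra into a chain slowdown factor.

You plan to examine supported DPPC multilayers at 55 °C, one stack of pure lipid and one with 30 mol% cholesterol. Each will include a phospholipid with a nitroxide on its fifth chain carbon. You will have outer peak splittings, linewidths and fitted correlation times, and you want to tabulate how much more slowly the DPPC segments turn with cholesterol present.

Most people first divide the fitted times, but that measures the label's change. Simulated fluid DPPC gains order at carbon 5 with cholesterol and hardly changes its effective time, while the label's roughly doubles. Labs' results are mixed, so verify this for your samples.

Simulate both labelled compositions. Cross the nitroxide's N–C bonds, and likewise the host's carbon-5 C–H bonds, to get comparable axes. Fit their second-rank autocorrelations for plateau order and decay time separately. If the slowdown factors differ beyond run-to-run error, tabulate the EPR value under the probe's name only.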